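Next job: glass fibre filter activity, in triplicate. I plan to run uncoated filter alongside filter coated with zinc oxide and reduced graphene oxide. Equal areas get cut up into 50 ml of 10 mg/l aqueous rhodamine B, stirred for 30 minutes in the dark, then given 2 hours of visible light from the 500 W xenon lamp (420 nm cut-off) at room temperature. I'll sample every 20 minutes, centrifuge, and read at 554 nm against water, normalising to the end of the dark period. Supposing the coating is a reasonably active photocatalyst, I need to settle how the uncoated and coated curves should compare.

The first thing I'd consider is whether the lamp could bleach the dye by itself. Rhodamine B absorbs strongly in the light you are passing, but it is quite photostable in plain water once the ultraviolet is removed. I'd roughly expect a few percent loss over two hours, perhaps up to ten. It would take losses of tens of percent to obscure a reasonably active coating, and your uncoated filter gets the same exposure, so it already measures this background.

Adsorption also deserves a thought, because reduced graphene oxide takes up rhodamine B and glass binds a little. Your dark period and normalisation remove the initial uptake. Any slow continuing uptake would need to rival the light-driven loss to change the comparison, which is unlikely with an active coating on well-stirred pieces. Keep the raw absorbances so that you can see how much each filter took up in the dark.

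Finally, zinc oxide itself absorbs little beyond 420 nm, but that needn't leave the coated curve flat. Excited dye can inject electrons into the oxide and graphene, which pass them to oxygen, and defect states may contribute too. This affects the mechanism you can claim, while still giving faster colour loss on the coated filter.

So both curves should start at C/C₀ = 1, with the uncoated one staying nearly flat, probably ending around 0.9–1.0. The coated one should fall steadily and finish well below it, often approximately exponentially, with the final value depending on loading and irradiance. Plot ln(C₀/C) against time and compare the slopes as apparent first-order rate constants. Your plan supports reporting that difference as visible-light decolourisation of rhodamine B due to the coating.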